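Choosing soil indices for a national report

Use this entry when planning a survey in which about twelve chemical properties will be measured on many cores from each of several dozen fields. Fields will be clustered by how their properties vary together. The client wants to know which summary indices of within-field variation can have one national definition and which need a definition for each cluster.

Such data arise when some processes operate in every soil and others only in certain soils, with noise on top. A national index needs a component common to all clusters. Comparing separate cluster fits would discard good candidates, since with moderate noise exactly shared components miss .95 congruence about half the time, even after maximal congruence rotation. Use common and cluster-specific simultaneous component analysis.

1. Set the total number of components from existing knowledge if possible. This matters most: in simulations, the shared count is right nearly nine times in ten with a known total, but about half the time with a scree-chosen one.

2. Choose the cluster count, and the total if necessary, by scree test on models sharing nothing. Weak components or high noise often cause undercounting of components, so also try the runner-up total and compare interpretability.

3. Standardize within fields to remove differences in level and spread. Require identical common loadings everywhere, let specific loadings vary by cluster, and keep scores uncorrelated with unit variance in each field.

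4. Update scores, loadings and membership in turn by least squares until convergence. Keep the best of 25 random starting partitions and one from the all-specific model, because combining them reduces local minima. Rotate the common and specific sets separately.

5. With both counts fixed, record explained variance R(s) for s specific components, from one to all. Maximize [R(s)−R(s−1)]/[R(s+1)−R(s)] to locate the bend.

6. Add the all-common model and inspect the full curve, because the ratio cannot select either end. Below four components, use fit and interpretability.

7. Avoid claiming identical components, because errors favor sharing, especially when local patterns are alike. Where freeing the remaining common components adds little fit, define national indices from them, and define the rest by cluster.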